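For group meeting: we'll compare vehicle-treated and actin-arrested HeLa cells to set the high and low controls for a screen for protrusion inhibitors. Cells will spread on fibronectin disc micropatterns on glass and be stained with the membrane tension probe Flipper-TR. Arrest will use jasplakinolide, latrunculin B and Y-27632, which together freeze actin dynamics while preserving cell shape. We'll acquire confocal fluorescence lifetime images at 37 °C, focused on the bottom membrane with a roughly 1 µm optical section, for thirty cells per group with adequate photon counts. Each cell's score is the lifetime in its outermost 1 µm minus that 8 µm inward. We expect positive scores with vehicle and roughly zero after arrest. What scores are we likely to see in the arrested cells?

I'd expect zero after arrest if the edge-to-interior difference came entirely from tension sustained by actin dynamics. Freezing actin should let that contribution relax. But Flipper-TR reports lipid packing, so I also need the two regions to sample comparable membrane.

Photon counts are adequate, temperature is common to both regions, and thirty cells should give a reasonable mean. The discs standardise the footprint, and the cocktail preserves shape, so retraction shouldn't drive the result.

Preserving shape also preserves the thickness profile, though. The outermost micrometre of a spread HeLa cell is typically only a few hundred nanometres thick. A 1 µm section there collects both the bottom and top membranes, plus the fold joining them. At 8 µm inward, the cell is usually thick enough for the top membrane to lie largely outside the section. I'm therefore subtracting a mostly basal lifetime from a mixed basal and apical one.

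Would that matter? It would cancel only if the two surfaces had the same lifetime. One adheres to fibronectin and the other is free, so they can differ in composition, packing and tension, and stopping actin turnover doesn't remove that distinction. I'd expect the free surface to read longer, although that isn't measured here. If it supplied half the edge photons and read 0.2 ns longer, I'd get a score near +0.1 ns with no gradient at all along the bottom membrane. Any internalised probe would push the same way, because endomembranes generally have shorter lifetimes and contribute more in the interior.

So I expect the arrested cells to keep positive scores, probably smaller than with vehicle but possibly overlapping them. That wouldn't by itself mean that arrest had failed or that a tension gradient remained. Before adopting these controls, I'd take a lifetime z-stack in arrested cells to compare the top and bottom membranes where they separate, and I'd set the screen's low value from the measured arrested score instead of assuming zero.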